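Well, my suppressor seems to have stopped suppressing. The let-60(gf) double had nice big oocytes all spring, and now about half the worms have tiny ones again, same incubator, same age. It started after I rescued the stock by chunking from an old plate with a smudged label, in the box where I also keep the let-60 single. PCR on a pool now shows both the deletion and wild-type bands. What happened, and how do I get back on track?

You most likely have a mixture of the double and the let-60 single, carried over in that chunk. That explains both bands and the return of tiny oocytes, so the suppressor itself is probably fine. If males were around, you may have heterozygotes too, which pooled PCR can't distinguish from a mixture.

Either way, single 16 to 24 L4s onto separate plates, at the permissive temperature if your allele is temperature sensitive. Let them lay for two days, then genotype each mother alongside wild-type, known deletion and water controls. Keep two or three lines with only the deletion band, and check their progeny with a primer inside the deletion, since the shorter product can outcompete the wild-type one. Sequence the let-60 site too, because losing that mutation would look like excellent suppression.

Then score oocytes beside the let-60 single under your usual conditions. Suppression should be back within a couple of generations. If you find only heterozygotes, a quarter of their progeny will be deletion homozygotes. If confirmed doubles still have tiny oocytes, thaw a spring stock or rebuild the strain, as a background mutation may have contributed.

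Freeze the clean line straight away, and genotype your let-60 single before using it as the control, in case the mixing went both ways.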